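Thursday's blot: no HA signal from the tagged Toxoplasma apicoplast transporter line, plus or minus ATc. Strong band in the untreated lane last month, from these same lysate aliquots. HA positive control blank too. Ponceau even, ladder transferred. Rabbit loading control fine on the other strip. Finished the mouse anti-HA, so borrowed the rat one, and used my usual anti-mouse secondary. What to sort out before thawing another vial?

The secondary is almost certainly the problem. Anti-mouse often recognises rat IgG poorly, especially if cross-adsorbed, which explains the blank HA control alongside good transfer and a working rabbit strip. Leave the vial frozen and reprobe Thursday's membrane.

- Wash it in TBST, rewetting in methanol first if it's dried PVDF, and reblock for 30 minutes. There's no need to strip.
- Reapply the rat anti-HA overnight at 4°C, at about 1:1,000 if it's 3F10.
- Wash, add anti-rat secondary at about 1:5,000 for HRP for an hour, then wash and develop. Keep azide out of HRP buffers.

If nobody has anti-rat, borrow mouse anti-HA and use your usual secondary.

The positive control will tell you what to do next:

- If it and the untreated band return, you're done and can read the ATc lane.
- If it stays blank, suspect the borrowed primary or the detection reagents. Spot a little primary on nitrocellulose, block and probe with secondary alone. A signal clears the secondary and substrate, so replace the primary.
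- If only the control returns, the transporter may have degraded or aggregated with repeated thawing or heating. Try an unused aliquot, warmed in sample buffer at 37°C for 20 to 30 minutes rather than boiled.

Only if that fails would I grow parasites for fresh lysate.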